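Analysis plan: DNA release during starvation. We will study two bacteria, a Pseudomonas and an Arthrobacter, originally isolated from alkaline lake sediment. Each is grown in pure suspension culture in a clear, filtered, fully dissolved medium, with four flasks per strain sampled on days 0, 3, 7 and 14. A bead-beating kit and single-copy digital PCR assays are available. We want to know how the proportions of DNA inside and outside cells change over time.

The usual first choice is to spin down each sample and bead-beat the entire pellet, and that is appropriate here. It becomes risky when the pellet contains environmental solids, which can cost more DNA than their attached cells add, even at normal kit loads. Sediment may then need its cells separated before lysis, whereas soil, compost and sludge may benefit from having the solids returned. Reports on this are mixed, so each such matrix needs its own check with whole-cell spikes.

These strains came from sediment, but they now grow in a fully dissolved medium. No matrix will reach the bead tube, so we need no detachment washes, slow clearing spin or comparison with and without solids.

1. We will mix each flask, withdraw 1 mL, and process sterile medium alongside as a blank.
2. We will centrifuge at 10,000×g for 30 minutes at 4 °C and transfer the supernatant without disturbing the cells.
3. Extracellular DNA will be purified from all of the supernatant without lysis.
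4. The whole pellet will be bead-beaten in lysis buffer and purified according to the kit instructions.
5. Both fractions will be quantified by digital PCR, with a second dilution to check inhibition.
6. As routine controls, spare aliquots will receive known amounts of distinguishable cells and free DNA, which we will measure in both fractions to estimate recovery and crossover.
7. Copies per mL of culture will be calculated as copies per µL of eluate × elution volume in µL ÷ mL sampled. The extracellular share will be extracellular copies divided by the sum of both fractions.

We will plot both concentrations and the extracellular share against time for each strain, treating flasks as replicates and sampling days as repeated measurements. Control recoveries will be reported alongside the estimates.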